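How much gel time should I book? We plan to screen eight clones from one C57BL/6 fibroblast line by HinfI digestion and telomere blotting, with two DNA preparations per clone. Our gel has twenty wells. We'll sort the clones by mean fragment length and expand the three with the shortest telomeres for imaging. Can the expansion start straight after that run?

**Best answer.** The schedule depends on whether an inclusive measurement can stand in for the part you care about. Such measurements exaggerate amounts, as a total iron assay overstates magnetic nanoparticles when citric acid has dissolved some of them. Your fragments will each include roughly 10 kb of subtelomeric DNA, which would need calibrating out if you wanted absolute repeat lengths or a comparison with human cells.

To scramble an ordering, however, the addition must differ between samples. Your clones share one genetic background and are cut with one enzyme, and you only want their ranks. Under those conditions raw fragment lengths work, because the shortest fragments belong to the clones with the shortest repeats.

Book one run for the sixteen digests and your markers. Average the duplicates, rank the clones and start expanding the lowest three.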